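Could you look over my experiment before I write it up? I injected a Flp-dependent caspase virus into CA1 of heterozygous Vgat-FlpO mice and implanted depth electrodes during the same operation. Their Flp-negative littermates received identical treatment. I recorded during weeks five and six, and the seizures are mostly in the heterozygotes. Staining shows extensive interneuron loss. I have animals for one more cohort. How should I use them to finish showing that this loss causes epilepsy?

Spend that cohort on carriers, and randomly assign half to a Flp-dependent reporter virus. Heterozygotes of this line can seize after injection and implantation alone, at rates resembling those seen weeks after ablation. It may affect half or more. That estimate rests on one colony with cortical electrodes, so your reporter group will have to tell you whether it applies.

Match the titer, volume and electrode placement between groups. Caspase kills as it is expressed, so your single operation leaves no clean baseline, which makes these controls essential. Begin continuous video-EEG as soon as practical and continue at least four weeks beyond the onset of cell loss. Compare seizure frequency between the carrier groups week by week, since starting at week five probably missed the strongest effect.

To claim that previously seizure-free mice became epileptic, switch to an ablation you can trigger later. Allow two weeks of recovery and record at least one baseline week first.

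For your existing cohort, report the seizures and say that cell loss cannot be distinguished from the line's susceptibility. The staining establishes only that cells died.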